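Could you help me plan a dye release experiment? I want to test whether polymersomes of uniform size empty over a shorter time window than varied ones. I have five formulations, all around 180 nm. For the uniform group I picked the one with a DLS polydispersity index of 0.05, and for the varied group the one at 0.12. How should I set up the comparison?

First establish that your groups differ in the direction you assume. The index is easily raised by aggregates and largely overlooks small particles, so your 0.05 formulation could be the broader one. That would invert your conclusion about release.

1. Image all five by transmission electron microscopy (TEM). Set aside any containing spheres or worms, which could release dye differently.

2. Collect small-angle X-ray scattering at about 1% w/w, extending below q = π/R, where R is the mid-membrane radius. For your vesicles, aim comfortably below 0.035 nm⁻¹.

3. Fit a vesicle model, giving R and membrane thickness their own Gaussian distributions. Allow for instrumental smearing and hold the stabilizer's Rg at √(contour length × Kuhn length/6).

4. Assign groups by the fitted relative standard deviation, σR/R, ideally contrasting about 15% with about 30%. Do not substitute the square root of the index.

5. Run replicate release curves under identical conditions, matching mean radius and thickness as closely as possible.

If X-ray access is impossible, size several hundred vesicles per formulation by cryo-TEM before assigning groups.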